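It is easy to conclude, wrongly, that ethanol-preserved milk is unsuitable for host DNA depletion, in which animal cells are broken and exposed DNA is digested before sequencing. Ethanol-damaged bacteria should seemingly lose theirs too. For unknown reasons, enough can remain for sensitive detection.

Similarly, formaldehyde might be expected to spoil the dyes that distinguish live tuberculosis bacteria from dead ones. Yet cells stained beforehand keep both signals, and healthy cultures read almost entirely live. In both cases, a detectable feature outlasts a treatment that kills.

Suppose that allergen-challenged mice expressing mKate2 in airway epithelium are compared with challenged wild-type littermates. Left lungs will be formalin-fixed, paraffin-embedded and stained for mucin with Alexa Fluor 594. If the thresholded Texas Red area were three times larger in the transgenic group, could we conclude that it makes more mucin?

One group enters processing with an additional source of light. Histological processing stands where ethanol and formaldehyde stood, and the reporter is the potential survivor. Its emission passes the dye's filters, so it could create the entire difference.

The conclusion is therefore unsupported. mKate2 can remain fluorescent in dewaxed formalin-fixed sections, without antibodies or retrieval. Image DAPI-only sections from challenged mice of both genotypes at equal exposure, looking for filled cell bodies peculiar to the transgenics. Then stain fresh sections using Alexa Fluor 647, and compare groups only once a reporter-only section gives almost no area in that channel.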